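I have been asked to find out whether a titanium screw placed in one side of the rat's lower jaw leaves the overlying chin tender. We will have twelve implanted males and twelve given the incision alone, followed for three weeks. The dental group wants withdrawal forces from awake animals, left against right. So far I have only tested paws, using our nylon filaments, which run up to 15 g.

I need the chin exposed and the rat busy, so I'll spend about 12 days teaching each to rear and nibble biscuit continuously from my fingers. Feeding rats typically withdraw around 16–32 g, which my kit would miss. I'll order filaments up to 40 g.

Left against right won't do either. The untouched side's threshold can climb after surgery, making an unchanged side look tender. I'll judge each against its own baseline and the incision-only rats. That drift is thinly documented, and for nerve constriction, so I'll plot both sides to check for it here.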